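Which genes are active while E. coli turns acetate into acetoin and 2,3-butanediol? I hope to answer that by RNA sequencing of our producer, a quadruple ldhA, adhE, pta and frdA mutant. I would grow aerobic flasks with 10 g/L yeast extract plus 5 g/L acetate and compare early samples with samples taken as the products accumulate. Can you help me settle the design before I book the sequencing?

Your most important choice is the medium. With yeast extract present, this mutant makes about the same amount of diols even if acetate is omitted. You would be profiling cells whose production runs on the extract, and no later correction could turn that into a profile of acetate conversion.

Grow them in defined medium with vitamins, 5 g/L acetate and one initial addition of 0.88 g/L aspartate. Set up at least three independent cultures, each paired with a flask lacking acetate. Those partners are needed because around three tenths of the product is still background.

Do a time course before collecting RNA. Sum the two diols, subtract the paired control, and find when the difference is rising. It should reach approximately 0.25 g/L. Record growth too, since differences in growth rate also alter expression.

Aspartate might protect against acid stress or might just relieve a defect caused by the deletions, so do not build your interpretation on either idea. Book the sequencing for paired defined-medium samples harvested while net diols are climbing.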